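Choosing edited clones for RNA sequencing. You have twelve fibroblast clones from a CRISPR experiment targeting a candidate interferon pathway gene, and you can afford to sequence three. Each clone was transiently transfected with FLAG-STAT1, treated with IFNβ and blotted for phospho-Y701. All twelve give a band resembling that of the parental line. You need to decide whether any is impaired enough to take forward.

Keep every clone for now. Overexpressed STAT1 can acquire Y701 phosphorylation without type I interferon signaling, making defective clones look normal. Repeat the blot with and without IFNβ, including identically transfected parental and IFNAR1-knockout cells. Do not assume the knockout will be blank. A band there cannot come from transfection-induced type I interferon, and means you should rank the clones by endogenous STAT1 induction in untransfected cultures. Some systems show no such background, and the reasons are unknown, so let these controls decide before you pay for sequencing.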